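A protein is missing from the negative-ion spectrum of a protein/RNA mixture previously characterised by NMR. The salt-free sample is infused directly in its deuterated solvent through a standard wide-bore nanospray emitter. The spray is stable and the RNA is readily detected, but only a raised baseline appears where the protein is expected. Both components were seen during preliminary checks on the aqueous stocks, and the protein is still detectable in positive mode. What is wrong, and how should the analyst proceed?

The likeliest cause is the deuterated solvent, since both components were seen from ordinary water. D₂O can nearly erase protein signals in negative mode while sparing RNA, even in desalted samples. The positive-mode signal shows that the protein is still present, and the raised baseline suggests that its negative ions are spread over many unresolved sodium adducts. Wide emitters and a lack of ammonium buffer aggravate this.

The quickest test is to spray the same mixture at equal concentration in H₂O and D₂O with matched emitters and settings.

- If only D₂O fails, exchange an aliquot into 50 to 100 mM ammonium acetate in H₂O. If deuteration must be kept, add ammonium acetate made up in D₂O and try emitters of about 1 µm or less at the lowest stable voltage, since ammonium competes with sodium and smaller droplets carry less of it. Recovery may be only partial.
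- If both fail, the RNA is probably suppressing or binding the protein. Run protein alone, titrate in RNA and look for the complex at higher m/z.
- If only the original NMR sample fails, suspect residual counterions, which RNA carries even when nominally salt-free. Wash with 0.5 to 1 M ammonium acetate before returning to spray buffer.

Raising the in-source activation in 10 to 20 V steps towards roughly 100 V, depending on the instrument, is also worthwhile, although it can disrupt complexes. Peaks emerging from the baseline indicate adduction. Failing that, measure the protein in positive mode and the RNA in negative. The missing peaks alone are not evidence of complete binding.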